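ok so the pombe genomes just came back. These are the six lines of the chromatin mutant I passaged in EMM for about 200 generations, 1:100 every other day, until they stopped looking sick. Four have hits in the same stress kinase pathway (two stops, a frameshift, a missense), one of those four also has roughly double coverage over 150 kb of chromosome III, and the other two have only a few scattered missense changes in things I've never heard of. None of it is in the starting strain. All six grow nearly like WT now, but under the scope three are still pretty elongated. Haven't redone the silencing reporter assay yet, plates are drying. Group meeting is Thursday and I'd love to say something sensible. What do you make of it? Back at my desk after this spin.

My bet is that the kinase hits are adaptation to your passaging regime, and they may or may not suppress the chromatin defect. Four hits, three of them truncating, strongly suggest selection for losing the pathway, but wild type repeatedly grown to saturation in EMM might do the same.

If it's the Sty1 pathway, loss delays mitosis and lengthens cells, so first check whether the three elongated lines carry those hits. Spot all six, the parent and WT on 1 M KCl, where Sty1 pathway mutants grow poorly.

Use the same strains for the reporter, with nonselective plates as a growth control. Restored silencing would support real suppression, although Sty1's target Atf1 itself affects silencing, especially at the mating-type locus.

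List the duplicated genes, looking for dosage candidates such as epe1. Look up the unfamiliar missense genes in PomBase too, since suppressors can scatter across one complex or pathway. Those two lines could also carry missed structural changes or epigenetic adaptations, so check their coverage and whether good growth survives restreaking.

On Thursday I'd say, "Growth recovered in all six, with one stress pathway hit in four, possibly as adaptation to passaging. Three remain elongated and chromatin rescue isn't established." Then propose deleting one hit gene in both WT and the mutant and competing each against its parent under your transfer regime. A much larger benefit in the mutant would argue for specific suppression. Also passage a few independent WT lines identically and sequence them with their ancestor. Pathways hit in both backgrounds are probably general adaptations, so prioritize those hit only in the mutant.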